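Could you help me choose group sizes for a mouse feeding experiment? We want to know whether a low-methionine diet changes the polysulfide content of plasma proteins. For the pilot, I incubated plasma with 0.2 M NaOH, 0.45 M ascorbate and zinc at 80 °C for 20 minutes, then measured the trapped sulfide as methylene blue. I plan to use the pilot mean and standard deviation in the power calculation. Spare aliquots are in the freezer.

Remeasure those aliquots without ascorbate before calculating anything. It strongly cuts the yield in NaOH at 80 °C, and the release works without a reductant, so your pilot mean is probably low and its scatter may not carry over.

1. Dilute plasma to 0.5 mg protein in 50 µL. Add 100 µL of 0.4 M trisodium phosphate, which scatters less than NaOH, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate.
2. Only then heat, shaking at 95 °C for 45 minutes. Wash the pellets and develop the color alongside identically treated blanks and standards.
3. Include albumin alone, expecting roughly 270 µmol/g, and spiked into plasma, where recovery may be slightly lower.
4. Estimate mice per group as 16 × (SD/difference)², using the new between-animal SD and the smallest difference that matters. This gives about 80% power at a two-sided 5% level.

Define your endpoint as alkali-labile sulfur. Ordinary disulfides also contribute, so a conclusion about polysulfides will need independent evidence, such as mass spectrometry.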